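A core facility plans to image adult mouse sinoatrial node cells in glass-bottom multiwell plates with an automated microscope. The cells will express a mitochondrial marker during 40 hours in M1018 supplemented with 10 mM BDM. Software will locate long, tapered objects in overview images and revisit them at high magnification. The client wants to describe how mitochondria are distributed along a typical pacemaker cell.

**1. Why might a gallery of excellent images fail to show a typical cell?**

By 40 hours in M1018 with BDM, these cells have shortened and rounded, apart from a few that look newly isolated. The software will seek out exactly those few and discard the rest, so its gallery can look excellent even when the culture is poor. In 20 µM (S)-nitro-blebbistatin, the cells stay long and tapered. Other labs have had success with BDM, so the facility should compare the drugs on its own plates.

**2. How is that comparison carried out?**

Prepare M1018 (10.7 g/L) containing 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine and 10% fetal bovine serum. Distribute each of three isolations across laminin-coated wells with 10 mM BDM, 20 µM (S)-nitro-blebbistatin or neither. Incubate for four hours at 37°C in 5% CO2, then exchange the medium for a serum-free version with the matching drug.

Program the stage to collect wide overviews at random positions at 0 and 40 hours. Most importantly, turn off the shape filter, so that rounded cells are counted. For each well, calculate spindle percentage as 100 × elongated cells / all cells. Measure length along the midline, which follows any bend in the cell. Export the number of cells per field as well, because a well that sheds its rounded cells can still have a high spindle percentage.

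**3. How do the scores determine the protocol?**

When all the wells worsen, the isolation, medium and doses need attention. When BDM gives good preservation and is at least equal to the nitro compound, it can stay, with function confirmed after washout. When (S)-nitro-blebbistatin gives the best preservation, or the schedule leaves no room for a comparison, the facility should run the client's plates in it at 20 µM.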